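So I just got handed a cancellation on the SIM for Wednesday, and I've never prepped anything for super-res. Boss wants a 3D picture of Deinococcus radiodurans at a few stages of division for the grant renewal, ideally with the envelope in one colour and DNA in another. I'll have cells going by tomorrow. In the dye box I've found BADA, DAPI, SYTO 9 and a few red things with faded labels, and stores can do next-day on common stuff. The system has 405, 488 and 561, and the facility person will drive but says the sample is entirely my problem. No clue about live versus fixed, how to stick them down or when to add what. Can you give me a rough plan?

I'd image live cells with Nile red for membrane (561) and SYTO 9 for DNA (488). An exponential culture contains all the division stages. Skip the mystery reds, and order Nile red and #1.5H coverslips today.

1. Grow cells in TGY at 30 °C with shaking. On Wednesday, dilute to an OD600 of about 0.1 four to five hours ahead, aiming for 0.3 to 0.5.
2. Make flat 1.5% agarose pads in PBS, since TGY fluoresces.
3. Just before imaging, wash 1 mL of cells in PBS and stain for 10 minutes in the dark with roughly 5 µg/mL Nile red and 0.5 to 1 µM SYTO 9.
4. Pellet, resuspend in 50 µL, and put 1 to 2 µL on a pad. Let it soak in so cells can't move, then cover and seal.
5. Ask for sequential 3D-SIM stacks about 4 µm deep at roughly 125 nm steps, with oil matching and bead-based channel alignment.

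Rehearse on an ordinary fluorescence microscope beforehand, using single stains to check bleed-through. If SYTO 9 bleaches, try DAPI at 1 to 2 µg/mL. Don't substitute BADA for Nile red: in this species a BADA pulse labels the outer wall but leaves septa essentially dark, hiding the division stages.

Bring a fixed backup too, though fixation can distort the nucleoids. Fix in 4% formaldehyde for 20 minutes, wash and stain with Nile red and DAPI. Mount on poly-L-lysine coverslips in non-hardening antifade, and check during the rehearsal that septa still show.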